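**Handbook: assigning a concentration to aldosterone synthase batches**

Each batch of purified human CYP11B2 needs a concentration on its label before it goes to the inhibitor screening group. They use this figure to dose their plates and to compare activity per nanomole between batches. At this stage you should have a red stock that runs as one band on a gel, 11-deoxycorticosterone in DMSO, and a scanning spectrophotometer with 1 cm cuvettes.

The customary choice for a P450 is a dithionite-reduced CO difference spectrum, but it undercounts this enzyme. Like CYP11B1, CYP11B2 is incompletely reduced by dithionite, and the ferric remainder cannot bind CO. The usual shortfall is unknown, but missing half the enzyme would double its apparent specific activity.

1. Make two samples of roughly 1 µM in room-temperature 50 mM potassium phosphate (pH 7.4), 150 mM NaCl, 20% glycerol and 0.05% Tween 20. Scan against a matched enzyme-free blank after each addition, since difference traces conceal unreduced protein.
2. Look for a starting peak near 417.5 nm. One near 392 nm suggests that something substrate-like is already bound.
3. Give the first sample 400 µM 11-deoxycorticosterone. The peak should move to about 392 nm and stay unchanged with extra steroid, showing saturation. If a low-spin shoulder persists, look for imidazole carryover.
4. Calculate stock µM as A393 × dilution factor / 0.096. This estimate does not depend on reduction. It uses a general P450 coefficient and can count inactive heme, so it needs pure protein and a clean shift.
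5. Give the second sample 5 mM Cymal-5 and no steroid. This detergent permits full conversion of wild-type CYP11B1, but it still needs testing with CYP11B2, so let the spectra decide.
6. Add a few grains of fresh dithionite and save a scan as the baseline. Bubble CO gently in a fume hood, then scan until the band near 448 nm stops rising. A surviving 392 nm band indicates unreduced enzyme, while a 420 nm bump suggests inactive P420.
7. If conversion is complete, subtract the baseline and calculate stock µM as (ΔA450 − ΔA490) × dilution factor / 0.091.
8. Compare both figures. If ferric enzyme remained or P420 grew, the CO figure is only a minimum, so label the batch with the result from step 4.
9. Send out only stock that is free of Cymal-5, which may bind like a substrate and distort the screen.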